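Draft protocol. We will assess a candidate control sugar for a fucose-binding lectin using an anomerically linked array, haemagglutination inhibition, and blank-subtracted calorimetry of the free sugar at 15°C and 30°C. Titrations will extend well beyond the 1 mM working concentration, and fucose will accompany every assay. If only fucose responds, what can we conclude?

Comments. The conclusion would rest on unanimous negatives, which deceive when a single weakness runs through them all. Arrays and inhibition do share one: neither detects a separate site that buries the anomeric hydroxyl, even if it binds as strongly as the fucose site.

That weakness does not extend to calorimetry, which needs neither tether nor reporter. Binding that produces little heat at one temperature should appear at the other. The agreement would therefore support negligible binding at the working concentration.

1. Run the assays as drafted.
2. If only fucose responds, report no detectable binding of the candidate over the range tested.
3. Use it as the control at 1 mM.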